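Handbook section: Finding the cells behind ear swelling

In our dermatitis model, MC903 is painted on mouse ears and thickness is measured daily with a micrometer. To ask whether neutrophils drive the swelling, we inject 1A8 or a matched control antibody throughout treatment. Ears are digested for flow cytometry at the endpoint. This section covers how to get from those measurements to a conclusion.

The customary check is simply that neutrophils have gone. That overlooks eosinophils, which accumulate in these ears and can express Ly6G and fall after 1A8 in type 2-inflamed lung. Evidence in skin is thinner, so check locally.

1. Stain eosinophils from inflamed control ears for Ly6G. Include a fluorescence-minus-one tube, because expression may be dim.
2. Identify both granulocytes without Ly6G, using CD11b, Siglec-F, Ly6C and scatter, backed by cytospins. Injected antibody hides the epitope, and a Ly6G-negative gate excludes the eosinophils at risk.
3. Count eosinophils, neutrophils and CD4 T cells per ear, because percentages shift whenever one population disappears. Calculate percent loss as 100 × (1 − treated count / isotype count).
4. If eosinophils drop, run anti-CCR3 and its own isotype to test whether that loss alone reduces swelling. Require preserved neutrophils and eosinophil removal at least matching 1A8.
5. Attribute reduced swelling to neutrophils if eosinophils were preserved or their removal did nothing. If both antibodies work, test 1A8 in eosinophil-deficient mice, because eosinophil loss could explain both effects.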